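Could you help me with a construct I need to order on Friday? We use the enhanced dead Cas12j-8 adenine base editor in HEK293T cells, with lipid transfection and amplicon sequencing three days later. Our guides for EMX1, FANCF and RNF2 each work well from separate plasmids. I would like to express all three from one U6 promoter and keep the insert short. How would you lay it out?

A hasty design would include tRNAs you probably don't need, on the grounds that Cas12j cannot process guides in vitro without RuvC. In your cells, expect a plain array to edit roughly as well as your separate guides. Even the trailing HDV ribozyme appears dispensable.

Order repeat, EMX1 spacer, repeat, FANCF spacer, repeat, RNF2 spacer and terminator. Few spacer sets have been tested, so run yours beside each original plasmid and their mixture, with editor and total guide DNA matched. Add processing elements only if the array reproducibly falls below the mixture.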